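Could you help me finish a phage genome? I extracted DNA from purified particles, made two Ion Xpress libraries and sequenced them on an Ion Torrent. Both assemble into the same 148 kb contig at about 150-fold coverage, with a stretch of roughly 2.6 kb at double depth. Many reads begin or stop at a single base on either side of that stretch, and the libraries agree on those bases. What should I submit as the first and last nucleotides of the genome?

Your doubled stretch suggests a direct terminal repeat, but those two bases are only candidates for its ends. They show where library fragments stop. When terminal DNA is lost or underrepresented, the read pile-up and the coverage step shift inward together, and a second library made the same way can repeat the shift. With your kit, one end can be essentially exact while the other falls roughly 75 bp short. Plan on measuring both by run-off Sanger sequencing.

1. Check that reads bridge the contig ends. The repeat copies usually collapse into a circle, which the assembler cuts arbitrarily.
2. For every base, divide mean coverage over the next 100 bp by that over the previous 100 bp. Look for a local maximum above 1.8 followed by a minimum below 1/1.8. At each, one window must exceed 1.8 times the genome mean.
3. Count read edges and choose the strongest peak near each boundary.
4. Design an outward-facing primer for each end, inside the repeat and 150–250 bp from its candidate.
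5. Sequence virion DNA directly, reading well beyond the candidate. A PCR product would not preserve the natural ends.
6. Find where the signal roughly halves and an untemplated A appears. The terminal copy has run out there while the other copy continues. The base before that A is the terminus.
7. Recalculate the repeat length and arrange the genome with a copy at each end.

If you must submit first, label both positions approximate, say that either could lie roughly 75 bp further out, and give the repeat length as a likely minimum. Peak width and agreement between your libraries cannot supply an error margin. Please do not simply add 75 bp, either. That figure rests on limited evidence, has no known cause and is not an upper bound. Your traces will show whether either end needs moving.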